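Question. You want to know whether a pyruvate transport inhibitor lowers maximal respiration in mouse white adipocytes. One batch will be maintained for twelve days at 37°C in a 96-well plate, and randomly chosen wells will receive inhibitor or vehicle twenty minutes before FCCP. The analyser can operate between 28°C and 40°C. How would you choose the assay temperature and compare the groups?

Model answer. Two groups will be judged at a common setting, which can penalize whichever is less suited to it. In walking research, one fitting window misrepresents signals that rise over different times. Likewise, adipocytes adapted to 31°C can have their higher maximum concealed at 37°C, although their raised basal rate remains visible.

That problem requires groups that arrive with different working ranges. These wells come from one batch with one temperature history, and differ only by the brief treatment under test. Neither group is being moved from the temperature at which it lived.

Assay them together at 37°C. Equilibrate for about 90 minutes without CO2, use a titrated FCCP dose, subtract the rotenone/antimycin-resistant rate, and compare DNA-normalized maxima between inhibitor and vehicle.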